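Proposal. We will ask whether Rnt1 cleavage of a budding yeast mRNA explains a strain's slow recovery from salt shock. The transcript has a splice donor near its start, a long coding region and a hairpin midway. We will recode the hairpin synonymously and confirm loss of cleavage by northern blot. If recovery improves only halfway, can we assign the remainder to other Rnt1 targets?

Review. This subtraction assumes that the replacement sequence is inert. Yet bases chosen to erase one instruction can write another, which an assay for the first will overlook. Your recoding could supply an acceptor for that early donor. The resulting splicing would probably destroy some of the RNA you meant to save, and you would credit other targets with part of this hairpin's effect.

Partial rescue can understate cleavage even when cleavage is fully blocked. Screen the edit and its flanks for new acceptor motifs, and add a small in-frame deletion at the hairpin tip, checking that the protein works. Disable the donor alone and in the recoded allele. Suspect added splicing if the deletion rescues better, the double mutant matches it, and the donor mutation alone does little. Base your estimate on an allele that shows no new junctions by RT-PCR.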